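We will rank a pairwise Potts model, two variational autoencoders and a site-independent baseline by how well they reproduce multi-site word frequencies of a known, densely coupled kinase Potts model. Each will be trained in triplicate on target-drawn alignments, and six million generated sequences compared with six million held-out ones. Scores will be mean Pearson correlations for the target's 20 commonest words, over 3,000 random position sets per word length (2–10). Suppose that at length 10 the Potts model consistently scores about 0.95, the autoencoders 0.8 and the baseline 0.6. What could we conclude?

We could conclude that the Potts model best reproduces this target's common ten-site word frequencies, with the autoencoders intermediate and the baseline last. The autoencoders would be capturing some dependence between sites, but less accurately than the fitted pairwise model.

The gaps of 0.15 and 0.2 are consistent across training runs, and six million sequences should leave little counting noise for common words. Although 3,000 position sets are a tiny fraction of those possible, the precision of a mean depends on the number sampled. Even with a generous standard deviation of 0.3 between sets, its standard error would be roughly 0.005. Random sets could miss rare, isolated higher-order interactions, but this target contains none. Its multi-site correlations arise from dense pairwise couplings, which random sets sample well.

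We will therefore report the ranking as it stands. Because the fitted Potts model shares the target's functional form, the conclusion applies to this synthetic benchmark and these training sizes, and does not establish which model best describes natural kinases.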